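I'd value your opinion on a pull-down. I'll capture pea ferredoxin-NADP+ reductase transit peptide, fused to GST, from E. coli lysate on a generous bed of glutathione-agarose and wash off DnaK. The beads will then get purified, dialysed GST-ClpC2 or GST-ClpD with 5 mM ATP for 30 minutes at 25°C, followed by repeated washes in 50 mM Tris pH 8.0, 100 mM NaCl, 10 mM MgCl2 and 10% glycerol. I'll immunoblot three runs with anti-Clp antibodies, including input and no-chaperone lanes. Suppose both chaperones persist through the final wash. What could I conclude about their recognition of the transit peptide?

Glutathione-agarose holds any properly folded GST that reaches a free site, and a pull-down only reports recognition if the prey's sole route onto the beads is through the bait. Here both chaperones carry GST themselves. A generous bed will have plenty of unoccupied glutathione after the bait is loaded, and dialysis removes the free glutathione that might have competed. Your wash buffer contains nothing that would release them, so GST-ClpC2 and GST-ClpD should stay through the final wash whether or not they ever touch the transit peptide.

The planned controls can't separate those possibilities. The input shows that chaperone was added, and the no-chaperone lane shows that the antibody signal doesn't come from the bait or lysate. Three runs would simply reproduce the same direct binding.

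So you couldn't conclude anything about transit peptide recognition from this result, although recognition may well occur.

I'd cleave the GST off both chaperones and remove the free tag and uncleaved protein on glutathione resin, or use His-tagged versions. Then run equally loaded GST-only beads and empty beads alongside the peptide fusion, with the same ATP and washes. Merely blocking spare sites with GST would be less dependable, because bound GST can exchange off the resin. If chaperones lacking GST persist on the peptide fusion well above those controls, you would have good evidence that they recognise it.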